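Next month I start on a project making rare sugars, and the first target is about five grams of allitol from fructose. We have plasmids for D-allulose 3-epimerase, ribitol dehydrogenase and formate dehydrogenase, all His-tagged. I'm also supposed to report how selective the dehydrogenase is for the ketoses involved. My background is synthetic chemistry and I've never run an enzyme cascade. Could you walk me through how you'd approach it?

I'd run it in one pot, since reduction pulls the unfavorable epimerization forward and formate recycles NADH.

1. Express, nickel-purify, desalt and assay each enzyme separately.
2. Measure selectivity with dehydrogenase alone, because any epimerase interconverts your ketoses and can make fructose look like a substrate. Buy pure allulose for this, since an epimerase reaction may stay active even after filtering. Follow NADH at 340 nm across concentrations of each pure ketose, confirm which polyol forms and compare kcat/Km.
3. Trial 1 mL with 250 mM fructose, 500 mM sodium formate, 1 mM NAD+, 1 mM MnCl2 and about 0.5 mg/mL of each enzyme at pH 7.5 and 30 °C.
4. Monitor by HPLC with refractive index detection, checking for sorbitol and mannitol. If it stalls, add dehydrogenases and NAD+.
5. Scale to 200 mL (9 g fructose), vented, correcting rising pH with formic acid.
6. Heat, filter, deionize, concentrate and crystallize from aqueous ethanol.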